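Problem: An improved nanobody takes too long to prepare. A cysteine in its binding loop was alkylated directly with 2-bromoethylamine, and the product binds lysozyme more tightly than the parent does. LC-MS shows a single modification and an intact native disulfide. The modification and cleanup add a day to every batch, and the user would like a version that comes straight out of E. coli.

Encode lysine at that position and confirm its affinity in your normal binding titration. Lysine is the closest natural match to aminoethylated cysteine. Such swaps become doubtful when the hit was made by adding a thiol to dehydroalanine, because that route yields a D/L mixture that translation cannot copy. Bromoethylamine reacts at sulfur and leaves the alpha carbon alone, so your improved protein already has the L configuration that lysine will have. If the titrations agree, drop the chemical step and scale up the mutant.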